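Why would an image-matching program prefer the wrong place? I've been reading about locating infrared images within stained slides by mutual information, a measure of how well two patterns predict each other. Windows mixing glass and tissue can beat the true position, because that contrast earns points too. Searching harder cannot help when the score itself rewards something incidental.

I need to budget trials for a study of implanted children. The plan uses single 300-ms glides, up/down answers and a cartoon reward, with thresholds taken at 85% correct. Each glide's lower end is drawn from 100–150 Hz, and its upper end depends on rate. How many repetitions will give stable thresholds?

My answers could also be collecting an unwanted contribution, which repetition would leave intact. Pitch height is my glass edge: listeners tend to say "up" to high sounds, roved or not. Steep falls start highest, so accuracy may never reach 85%, and extra trials would only make a sensitive child look reliably poor.

The imaging remedy alters the score, but I can alter the trial. I'll use odd-one-out, with a reference followed by its copy and reversal in random order, all sharing one range. I'll budget ten trials per direction at seven rates doubling from 0.17 to 11 octaves/s, making 140, plus practice and a follow-up block around each child's transition, typically near 2.5 octaves/s. The fits will get a lapse prior of 0 ± 30%, with threshold lowered to d′ = 0.77.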